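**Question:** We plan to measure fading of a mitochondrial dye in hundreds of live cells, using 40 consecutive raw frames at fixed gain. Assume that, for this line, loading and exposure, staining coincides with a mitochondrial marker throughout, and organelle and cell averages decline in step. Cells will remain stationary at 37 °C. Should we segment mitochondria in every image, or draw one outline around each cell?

**Best answer:** Many people would first ask about software rescaling the intensities, but raw frames at fixed gain dispose of that.

Your plan does resemble a risky one, in which a region's total brightness is taken to describe one structure within it. If label leaves that structure and shines elsewhere, its loss is concealed. MitoTracker Red does this under prolonged illumination, entering the endoplasmic reticulum and making useful signal seem to last longer.

Such concealment would put staining outside the mitochondria and lift the whole-cell curve above the mitochondrial one. Under your stated conditions, the label stays put and the curves agree, which is exactly when the simpler measurement is adequate.

Use one outline per cell. Subtract nearby cell-free background, divide by the first frame's corrected value, and report retention over your 40 frames.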